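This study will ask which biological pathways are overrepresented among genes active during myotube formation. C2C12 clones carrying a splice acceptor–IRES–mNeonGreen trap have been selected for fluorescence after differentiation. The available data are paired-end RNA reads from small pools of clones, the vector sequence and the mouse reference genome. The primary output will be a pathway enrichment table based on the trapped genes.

Gene assignment will begin inside mNeonGreen. Fluorescent clones may splice past the IRES to a cryptic acceptor, so querying the designed junction could silently drop genes from the enrichment.

We will scan both orientations for the reporter's opening bases, using a string absent from the genome, and require reporter-matching mates. Each read will be followed upstream to its departure from the vector, trimmed and mapped. Only junctions joining a host donor to a position after a cassette AG will contribute genes. Because bypass is untested for this vector, we will tabulate the acceptors observed.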